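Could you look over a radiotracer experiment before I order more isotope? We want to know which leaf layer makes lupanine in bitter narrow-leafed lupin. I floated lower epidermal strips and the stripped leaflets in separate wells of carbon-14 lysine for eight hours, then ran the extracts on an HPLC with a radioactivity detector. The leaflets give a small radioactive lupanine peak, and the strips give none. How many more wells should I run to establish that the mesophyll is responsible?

Change the design before adding wells. Isolated lupin epidermis loses nearly all its alkaloids within hours, so it can look inactive on any detector. Supply the tracer through the petioles of whole detached leaves. Harvest at least three each at 0, 6, 10, 18 and 24 hours, peeling only then and freezing both fractions immediately. Measure lupanine mass as well as counts. A source should tend to lead in both radioactive lupanine per milligram and specific activity. Count the lysine peak to check delivery, and confirm with biosynthetic gene expression, since rapid import remains possible.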